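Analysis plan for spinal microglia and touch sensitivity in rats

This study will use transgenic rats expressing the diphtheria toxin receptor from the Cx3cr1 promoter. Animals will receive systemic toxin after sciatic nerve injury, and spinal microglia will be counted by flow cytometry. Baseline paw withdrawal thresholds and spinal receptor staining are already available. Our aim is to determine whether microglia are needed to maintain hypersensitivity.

Titrating against spinal counts alone could conceal peripheral cells that die at lower doses and recover quickly. We will therefore select tissues by screening Cx3cr1 expression across rat organs, and include lung, counting interstitial and alveolar macrophages separately. Mouse doses may not transfer, so the pilot will extend below a tenth of the spinally effective dose, with vehicle and receptor-negative controls. Absolute counts will be compared on days 1, 3 and 7 and during sensory testing. Any dose causing only peripheral depletion will become a behavioral comparison group.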